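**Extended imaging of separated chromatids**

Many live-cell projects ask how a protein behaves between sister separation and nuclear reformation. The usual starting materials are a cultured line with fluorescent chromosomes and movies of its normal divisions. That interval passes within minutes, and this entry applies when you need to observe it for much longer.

1. **Match the timing of 20 µM MG132 to your cells' drug lag.** Allow about 30–60 minutes before anaphase in Drosophila S2 cells, because dosing at separation lets cyclin B disappear before inhibition begins. For human U2OS or RPE1 cells, dose at onset or 1–2 minutes before.
2. **For S2, mark many metaphases, take a baseline and dose them together.** Nobody can forecast an individual onset so far ahead.
3. **Leave the drug in and image at five-minute intervals for two hours or more.** Retain cells separating 30–60 minutes after addition, since earlier ones generally exit and the remainder tend to stall in metaphase.
4. **Plot fate against onset time minus dosing time.** The S2 window is thinly supported, and another line, dose or temperature may shift it.
5. **Verify arrest from complete movies.** Chromatids should stay separate and condensed well beyond control exit, but later rearrangement can mimic metaphase.
6. **Include untreated anaphases.** Held cells keep Cdk1 active, so your protein may behave differently in them.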